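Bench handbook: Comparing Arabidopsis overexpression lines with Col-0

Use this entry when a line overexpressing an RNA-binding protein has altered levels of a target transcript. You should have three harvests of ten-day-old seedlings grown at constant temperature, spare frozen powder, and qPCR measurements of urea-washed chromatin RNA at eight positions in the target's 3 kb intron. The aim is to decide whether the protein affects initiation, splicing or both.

1. Tile total RNA too. Chromatin may retain slowly degraded lariats whose 3' signal cancels the nascent gradient, disguising faster splicing as altered initiation (unlikely in typical long mammalian introns).
2. Check Col-0's calibrated total profile before interpreting ratios. If it declines, lariat degradation (kd) outruns elongation (v), and a line/Col-0 total ratio climbing toward 3' suggests slower splicing.
3. Fit both profiles to S(x) = F[(L − x)/v + 1/ks + fx/kd] to separate initiation (F) from processing (ks). Here x is position and L is length. Estimate chromatin's retained fraction f, fixing total RNA's at 1.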